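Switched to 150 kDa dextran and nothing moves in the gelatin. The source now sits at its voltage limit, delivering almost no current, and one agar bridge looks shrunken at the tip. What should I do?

Replace the shrunken bridge, which has most likely lost contact and opened the circuit. Changing dextran size wouldn't stop the current.

With the power off, remake both bridges with 2% agar in running buffer, leaving a little gel protruding and the tips well submerged. Store spares in buffer so they don't dry out.

If current doesn't return, bypass the chip by putting both bridge tips in one dish of buffer.

- If current flows, the break is in the chip, probably a bubble at a port or dried gelatin. Top up and flush the ports with degassed buffer, or recast if the gel has a gap.
- If it doesn't, put both electrodes directly in the dish. Current now points to air in a bridge. Otherwise, check the clips and leads, then clean or replace the electrodes.

Once the current is steady, note the voltage, since a rise will warn you of the next failure. Then judge the dextran, which may still be slow at 150 kDa. Load a small dextran that worked before alongside it, in another colour, and image for 30 to 60 minutes. If only the small one moves, or the large one piles up at the gel face, lower the gelatin concentration or crosslinking, or drop to 40 kDa.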